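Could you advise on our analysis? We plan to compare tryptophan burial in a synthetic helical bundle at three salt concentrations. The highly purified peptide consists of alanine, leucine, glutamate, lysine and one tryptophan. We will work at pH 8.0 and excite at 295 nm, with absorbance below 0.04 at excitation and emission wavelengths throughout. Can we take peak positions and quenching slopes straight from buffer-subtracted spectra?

Most people would ask whether the solution absorbs enough light to distort the readings, but your low absorbance makes that a small effect.

The other question is whether one band really means one emitter, since overlapping light from the specimen gets mistaken for the probe's. Chloroplasts, for instance, can show a natural green rim that passes for a fluorescently tagged protein. In proteins at your pH, some tyrosines ionize, absorb at 295 nm and probably add enough emission at 340–345 nm to make a buried tryptophan seem partly exposed.

That takes tyrosine, however, and your peptide contains none. Its other four kinds of residue supply no competing fluorescence. Use the ordinary analysis: subtract the matching buffer, locate each peak, and fit the initial slope of unquenched over quenched intensity against quencher concentration. You can assign both results to your tryptophan at all three salt levels.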